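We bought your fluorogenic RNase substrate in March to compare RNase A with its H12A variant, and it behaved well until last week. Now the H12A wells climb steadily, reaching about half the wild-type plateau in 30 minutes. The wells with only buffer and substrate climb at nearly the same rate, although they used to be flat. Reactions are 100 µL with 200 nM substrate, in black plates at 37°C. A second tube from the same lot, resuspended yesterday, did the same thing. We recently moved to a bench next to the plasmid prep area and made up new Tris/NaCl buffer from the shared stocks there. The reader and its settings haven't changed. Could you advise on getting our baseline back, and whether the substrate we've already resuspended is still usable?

Your new buffer is most likely contaminated with RNase A, which plasmid prep resuspension buffers contain at about 100 µg/mL. That would explain why the blanks and H12A wells rise together. The substrate may be fine, provided it wasn't resuspended in contaminated liquid.

1. Move away from the prep area, clean your pipettes and bench with an RNase decontaminant, and use fresh gloves, filter tips and plates.
2. Remake the buffer from unopened, certified RNase-free stocks and water. Autoclaving won't reliably destroy RNase A.
3. Test each substrate tube at 200 nM in both fresh and suspect buffer for 30 minutes at 37°C. Include separate wild-type wells, pipetted last, to show full cleavage.

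A rise only in the suspect buffer confirms the source. Keep any substrate that stays flat in fresh buffer, starts near your March baseline and reaches the usual plateau with wild type. Discard any that starts high or climbs while the other stays flat.

If both tubes climb in fresh buffer, resuspend an unopened one in certified water using pipettes from a clean area. A flat trace then implicates the old tubes or your pipettes.

Before resuming, remake any enzyme dilutions prepared in the suspect buffer, especially H12A, and store the substrate in single-use aliquots at −20°C, protected from light.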